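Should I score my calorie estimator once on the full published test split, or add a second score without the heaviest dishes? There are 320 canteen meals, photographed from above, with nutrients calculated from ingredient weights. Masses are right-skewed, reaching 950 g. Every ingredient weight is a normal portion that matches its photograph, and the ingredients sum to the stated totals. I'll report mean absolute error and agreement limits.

A long upper tail in labels assembled from recorded parts can be a warning. If one part is entered far too high, the total becomes fiction, and a reasonable prediction counts as an enormous miss. In food benchmarks, a few such dishes can widen agreement limits severalfold.

That requires a grossly wrong weight, though, and yours are plausible individually, agree with the pictures and add up properly. Those are the checks that would expose one. Skew alone is normal for meals, so your heavy dishes are just large servings, which the estimator ought to handle.

Score once, on all 320, with the labels as published. Taking d as prediction minus reference, report mean(|d|) and the limits mean(d) ± 1.96 × SD(d).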